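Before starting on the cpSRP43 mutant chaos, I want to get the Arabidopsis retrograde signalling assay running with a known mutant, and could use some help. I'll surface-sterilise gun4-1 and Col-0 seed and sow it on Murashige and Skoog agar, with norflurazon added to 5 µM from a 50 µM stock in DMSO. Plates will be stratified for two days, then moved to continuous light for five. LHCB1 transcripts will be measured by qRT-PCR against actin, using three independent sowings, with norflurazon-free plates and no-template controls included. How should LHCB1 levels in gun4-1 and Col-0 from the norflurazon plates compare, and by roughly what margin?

The comparison depends on seedlings growing while norflurazon bleaches their plastids, so check what comes in with the drug. Reaching 5 µM from a 50 µM stock is a tenfold dilution, which makes your medium 10% DMSO, about 1.4 M. Seedlings tolerate around 0.1%, and growth suffers at around 1–2%. At 10%, I would expect germination to fail or seedlings to arrest very early in both genotypes. Any RNA you recovered would reflect solvent injury and arrested development, and norflurazon-free plates without DMSO would make that look like a drug effect.

As written, then, you are unlikely to get a meaningful LHCB1 comparison. Make a 5 mM stock and dilute it 1:1,000 into cooled molten agar, with the same 0.1% DMSO in the control plates. If 50 µM was a slip for 50 mM, a 1:10,000 dilution is fine. Include 1–2% sucrose, as is usual for bleached seedlings.

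With that corrected, both genotypes should be white. Col-0 LHCB1 should fall to roughly a few percent of its untreated level, while gun4-1 should retain several times more, roughly three- to tenfold depending on light intensity, though still well below its own untreated level.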